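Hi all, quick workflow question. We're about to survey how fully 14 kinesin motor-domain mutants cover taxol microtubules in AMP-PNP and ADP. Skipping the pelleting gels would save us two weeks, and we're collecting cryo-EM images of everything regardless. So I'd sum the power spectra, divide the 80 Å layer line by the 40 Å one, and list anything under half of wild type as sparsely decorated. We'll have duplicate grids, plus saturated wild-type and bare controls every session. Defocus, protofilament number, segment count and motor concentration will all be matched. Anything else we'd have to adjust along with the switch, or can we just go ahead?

One motor per tubulin dimer strengthens the 80 Å layer line, so the ratio does respond to decoration. Matching defocus, protofilament number and segment count removes the main imaging differences, duplicate grids cover freezing variability, and your controls fix both ends of the scale. Those ends, however, are bare lattice and well-ordered wild type, and your mutants need not resemble either.

The layer line reports density that repeats in register, whereas a pelleting gel counts bound protein however it sits. A mutant could cover the lattice while rocking on its site or hanging on through a flexible contact, particularly in ADP, where binding is weak. An axial spread of roughly 10 Å is enough to cost about half of the motor's intensity at 80 Å. Dividing by the 40 Å line won't reliably cancel that, because ordered tubulin supplies much of the denominator. Every control could pass, both grids could agree, and you would still call a well-covered microtubule sparse. Since motor-domain mutations can readily alter docking, this risk falls on the very samples you care about.

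The cutoff has a related weakness. Power rises roughly with the square of occupancy for randomly placed motors, so half the wild-type signal could mean about 70% coverage, with the exact figure depending on clustering and the motor's contribution at 40 Å. Taking a square root would help with that, but could not distinguish missing heads from mobile ones. A strong signal is reasonable evidence of good coverage, so the ambiguity lies mainly in the low scores, and you can still skip the gels for everything else.

Use the ratio as a first pass, and pellet only the mutant and nucleotide combinations that fall below your cutoff, alongside wild type under the grid conditions. If bound motor per tubulin is also under half of wild type, list that combination as sparsely decorated. If binding holds up, report the measured coverage and note the weak periodic signal as possible disorder.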